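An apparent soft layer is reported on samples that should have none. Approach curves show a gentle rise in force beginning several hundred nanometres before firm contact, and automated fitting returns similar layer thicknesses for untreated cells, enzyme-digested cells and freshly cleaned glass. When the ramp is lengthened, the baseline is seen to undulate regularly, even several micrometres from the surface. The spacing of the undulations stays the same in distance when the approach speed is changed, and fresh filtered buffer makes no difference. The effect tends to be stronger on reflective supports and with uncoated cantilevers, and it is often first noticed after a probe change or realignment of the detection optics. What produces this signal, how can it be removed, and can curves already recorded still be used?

The signal is optical interference. Laser light reflected from the sample mixes with light from the cantilever, producing a false deflection that oscillates with distance, typically every 250 to 350 nm in liquid. The fitting routine mistakes the last rising fringe for a soft layer.

To remove it, work through these steps, checking a long ramp on clean glass after each:

1. Centre and focus the laser on the cantilever, slightly back from the free end, so less light spills past. Recalibrate deflection sensitivity afterwards.
2. Switch to a gold-backed cantilever, preferably a wider one, which transmits less light.
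3. Use a less reflective support, and avoid shiny metal beneath transparent samples.
4. If fringes persist, use an instrument with a low-coherence source, such as a superluminescent diode.

Existing curves can often be rescued if they contain at least two or three periods of baseline. Fit a line plus a sinusoid to the region well away from contact, subtract it from each curve and refit. Accept the correction only if glass then shows essentially no layer and the cell signal clearly exceeds the residual ripple. Extrapolation becomes less reliable after contact, so treat recovered thicknesses cautiously.

Curves with short baselines should be repeated for thickness, although stiffness from forces well above the ripple is often still usable. Discard the original automated thickness values.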